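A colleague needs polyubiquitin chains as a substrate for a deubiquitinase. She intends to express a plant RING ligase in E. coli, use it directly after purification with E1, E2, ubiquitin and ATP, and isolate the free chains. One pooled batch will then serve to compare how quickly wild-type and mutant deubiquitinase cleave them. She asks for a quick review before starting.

A ligase from bacteria can already bear Ser/Thr phosphate that supports its activity, as SINA2 does. That matters when someone calls the preparation unphosphorylated, or says it works without phosphorylation. Such claims call for comparing signal and activity in untreated, dephosphorylated and rephosphorylated protein.

Here the ligase only manufactures a reagent. Both deubiquitinases receive the same isolated chains, and no conclusion rests on why the ligase works. Phosphatase treatment would add labor and might lower her yield. She should use the ligase as purified and make her chains.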